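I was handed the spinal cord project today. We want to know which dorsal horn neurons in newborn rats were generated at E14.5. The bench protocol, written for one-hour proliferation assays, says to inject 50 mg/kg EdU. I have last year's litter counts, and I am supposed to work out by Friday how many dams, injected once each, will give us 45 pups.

EdU can keep harming cells through later divisions, so a dose tolerated for an hour may cost pups by birth. Above about 25 mg/kg, last year's untreated counts could overstate my yield. I should therefore lower the dose before enlarging the order. I will use 25 mg/kg and provisionally budget for normal litters, since 10 to 25 mg/kg largely spares them and still marks neurons clearly. That limit is approximate, so I will check the first births and cord sections, then head toward 10 mg/kg if litters are small and staining is strong.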